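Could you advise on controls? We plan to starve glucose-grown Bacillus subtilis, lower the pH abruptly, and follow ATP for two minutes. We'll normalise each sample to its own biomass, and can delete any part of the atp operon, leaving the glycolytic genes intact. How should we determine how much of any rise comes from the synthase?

People usually worry that these mutants yield fewer cells, but your normalisation covers that.

I'd think harder about using a genetic change to define zero. Its effects can spread through shared machinery, and everything lost gets ascribed to the part you aimed at. Structural biologists meet such spillover with herpes gB, where prolines intended to forbid one shape probably disfavour the very shape they hoped to keep.

For you, intact glycolytic genes needn't mean working glycolysis after starvation. If that route falters, subtraction could flatter the synthase. I can't say that it will in Bacillus. In Zymomonas, though, an F1 deletion with no acid response can also be poor at substrate-level ATP production, while a metabolically sound FO deletion still responds to acid. Neither observation has an explanation.

Make both deletions, then, and give each starved strain, including wild type, separate acid, mock and glucose pulses. Try 5 mM glucose. A suitable blank should gain ATP from it as wild type does. Subtract only such a strain's mock-corrected acid response, and if neither qualifies, don't put a number on the synthase's share.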